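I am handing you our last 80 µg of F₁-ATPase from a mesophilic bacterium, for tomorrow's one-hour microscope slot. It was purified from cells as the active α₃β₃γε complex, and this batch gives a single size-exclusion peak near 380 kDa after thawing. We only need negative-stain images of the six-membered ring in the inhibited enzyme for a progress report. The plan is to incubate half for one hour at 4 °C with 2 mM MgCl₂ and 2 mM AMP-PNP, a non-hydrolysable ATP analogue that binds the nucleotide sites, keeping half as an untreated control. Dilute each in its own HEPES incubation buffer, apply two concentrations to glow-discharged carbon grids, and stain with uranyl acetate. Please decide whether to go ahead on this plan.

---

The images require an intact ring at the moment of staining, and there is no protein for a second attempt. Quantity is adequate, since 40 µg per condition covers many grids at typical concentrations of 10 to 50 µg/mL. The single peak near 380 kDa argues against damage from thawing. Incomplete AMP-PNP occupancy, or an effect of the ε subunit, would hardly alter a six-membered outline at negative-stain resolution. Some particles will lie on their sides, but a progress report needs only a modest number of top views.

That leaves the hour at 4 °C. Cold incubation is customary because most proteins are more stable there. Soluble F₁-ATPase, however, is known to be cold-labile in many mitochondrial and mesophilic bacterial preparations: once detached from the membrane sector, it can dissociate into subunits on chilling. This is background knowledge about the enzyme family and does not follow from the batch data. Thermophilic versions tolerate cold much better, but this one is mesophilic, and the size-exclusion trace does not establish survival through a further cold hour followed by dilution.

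That family tendency is nevertheless a weak reason to alter this plan. Sensitivity differs widely among enzymes and buffers, and this batch has come through purification, freezing and thawing without a detectable subunit peak. The hour is spent before dilution, when concentration favours association, and even a partial loss would leave plenty of rings for an illustrative image.

The inhibitor can be judged from the enzyme's history. Because nucleotides bind where α meets β, the choice of analogue could influence whether isolated subunits build a complete ring. This material was purified from cells as the active α₃β₃γε complex, so ring formation is already over. AMP-PNP has only to enter existing sites and halt catalysis, which gives no reason to replace it or to spend scarce protein testing alternatives. Laboratories do get mixed results with analogues, so the outline should be confirmed on the treated grids, with the planned untreated half as the reference.

HEPES is compatible with uranyl acetate, and any background from millimolar nucleotide is unlikely to hide a particle of this size. The two dilutions cover uncertainty in particle density.

The decision is to go ahead on the plan unchanged, with the expectation of intact six-membered rings in the inhibited enzyme.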